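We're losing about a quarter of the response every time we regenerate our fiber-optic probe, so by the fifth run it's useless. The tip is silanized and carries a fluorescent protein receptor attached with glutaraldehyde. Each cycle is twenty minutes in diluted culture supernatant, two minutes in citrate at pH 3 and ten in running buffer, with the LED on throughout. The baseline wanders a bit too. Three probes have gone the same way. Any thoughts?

I'd suspect the pH 3 step first, with photobleaching a close second. Most fluorescent proteins are quenched at that pH and can partly unfold, and a tethered receptor may not fully refold between cycles.

- For acid damage, use a gentler strip. Try 30 seconds at pH 4.5 to 5, or 1 to 2 M NaCl at neutral pH. If the analyte dissociates readily, a longer buffer wash may be enough.
- For bleaching, turn the LED down and switch it on only for readings, perhaps one second in every thirty. You currently give it 32 minutes of light per cycle, and LED heating could also explain some of the wander.
- Receptor may be washing off, since unreduced glutaraldehyde linkages can hydrolyze in acid and loosely bound silane sheds. Cure the silane at about 110°C, reduce with sodium cyanoborohydride after coupling (in a hood, away from acid), and block with ethanolamine.
- The supernatant may be fouling or digesting the receptor, or leaving analyte bound. Filter it, add protease inhibitors, and try 0.05% Tween 20 in the running buffer.

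To separate these, give three fresh probes one treatment each for the equivalent of four cycles: light in buffer, acid cycling in the dark, or supernatant and buffer washes in the dark. Measure resting fluorescence and the response to a clean standard before and after. Whichever reproduces the loss is your main culprit. If you can spare only one probe, run your usual cycle with brief illumination and see whether the loss slows.

Your existing traces may help too. A steady decline in buffer suggests bleaching, a step down after each strip suggests acid damage or detachment, and a baseline stuck toward the bound level suggests incomplete stripping.

If only acid releases the analyte, attach a His-tagged receptor through Ni-NTA and reload it each cycle, or treat the tips as single use. Either way, run a standard regularly to track sensitivity.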